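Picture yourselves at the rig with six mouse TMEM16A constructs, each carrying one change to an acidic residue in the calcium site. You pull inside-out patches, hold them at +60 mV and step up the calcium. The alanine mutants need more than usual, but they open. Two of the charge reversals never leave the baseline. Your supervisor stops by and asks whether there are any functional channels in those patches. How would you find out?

Most of you will say more calcium. But reversing a charge can push the EC50 from a micromolar into the millimolar range, or out of reach. Strontium, then? It favors the same oxygens, so it suffers the same damage.

Now consider cadmium, which is about calcium's size but softer. On wildtype it looks hopeless, a thousand times less potent than calcium. However, its potency changes comparatively little in these mutants, and it can open them when 10 mM of either other ion does nothing. No added cysteine is involved. Perhaps it needs fewer ligands, or perhaps it binds elsewhere. We don't know.

So write this down: wildtype potency does not predict mutant potency, and your control should be whichever activator the mutations disturb least.

Run your calcium steps, then switch to 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2. Leave out chelators, and don't economize, because 100 µM barely works. Confirm washout and test untransfected patches. If cadmium alone gives current, tell your supervisor yes. If nothing does, you still cannot say.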